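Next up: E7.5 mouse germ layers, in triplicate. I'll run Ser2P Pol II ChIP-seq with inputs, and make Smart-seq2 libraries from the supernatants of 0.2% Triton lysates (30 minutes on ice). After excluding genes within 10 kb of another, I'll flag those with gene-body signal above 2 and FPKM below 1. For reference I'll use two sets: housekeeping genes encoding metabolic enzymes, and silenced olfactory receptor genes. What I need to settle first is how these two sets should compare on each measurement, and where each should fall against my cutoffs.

Ser2 phosphorylation marks elongating Pol II, so gene-body enrichment over input reports ongoing transcription. Mild Triton lysis leaves nuclei largely intact, so the supernatant holds mostly cytoplasmic RNA, which Smart-seq2 copies from an oligo-dT primer. FPKM therefore reports mature, polyadenylated message.

Could that dependence on poly(A) make either reference look falsely low? It would need their transcripts to lack tails, as replication-dependent histone mRNAs do. Metabolic enzyme mRNAs are ordinarily polyadenylated and will be captured well. Olfactory receptor mRNAs are also polyadenylated when made, so their absence here will reflect silence. The priming doesn't affect this comparison.

The housekeeping set should be well above the olfactory receptor set on both measurements, in every germ layer.

Housekeeping genes should generally have gene-body Ser2P above 2, rising towards the 3′ end, and FPKM far above 1, roughly tens to hundreds or more. They meet the polymerase criterion but have too much RNA to be flagged.

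Olfactory receptor genes should have background Ser2P, around or below 1 as a ratio to input and so under the cutoff of 2, with FPKM at or near zero. They meet the low RNA criterion but have too little polymerase to be flagged.

On a plot of Ser2P against FPKM, the sets should occupy opposite corners, high on both and low on both. Apart from the odd stray gene, neither should enter the flagged quadrant, where candidates will pair housekeeping-like polymerase signal with olfactory-receptor-like RNA levels.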